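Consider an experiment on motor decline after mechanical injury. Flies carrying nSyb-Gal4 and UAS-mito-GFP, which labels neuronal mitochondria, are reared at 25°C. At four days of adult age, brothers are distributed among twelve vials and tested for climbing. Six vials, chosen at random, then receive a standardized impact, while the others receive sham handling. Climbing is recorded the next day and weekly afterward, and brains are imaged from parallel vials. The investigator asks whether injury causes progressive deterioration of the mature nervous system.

Before attributing a phenotype to events in adulthood, ask whether its proposed cause could have acted earlier. This is a real possibility with inducible genetic knockdown. When trimethoprim-stabilized Gal80-DD is used to delay nSyb-Gal4-driven RNAi, rearing at 25°C permits enough expression to damage developing neurons. Those experiments call for rearing at 18°C on 1 mM trimethoprim, withdrawal and warming at eclosion, and early behavioral and cellular checks.

In the present example, Gal4 drives only a label shared by both groups. The cause under investigation is an impact delivered to randomly chosen four-day-old adults. It cannot have affected their development, so ordinary rearing and a direct comparison with sham animals are appropriate.

The analysis has five steps.

1. For every vial and session, divide the number of flies reaching the target height by the number alive. Average any repeated attempts within the session.
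2. Plot these fractions against time, beginning with the pre-injury measurement. The sham curve shows the combined effects of aging, handling and the label.
3. Fit a repeated-measures model containing treatment, time and their interaction. The vial is the experimental unit because whole vials were assigned to treatment.
4. Present survival alongside climbing. Death of the weakest flies can make a group appear to recover.
5. Score mitochondrial morphology in coded images taken with identical settings, comparing injured and sham brains of the same age. Count each animal once.

Interpretation follows the shape of the curves. A deficit on the day after impact indicates acute injury. A gap that subsequently closes suggests recovery, whereas one that keeps widening supports progressive deterioration, particularly if neuronal abnormalities increase with it. Climbing alone cannot distinguish damage to nerves from damage to muscles or legs, which is why the images are useful. In each case, the difference from sham animals can be reported as arising in adulthood.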